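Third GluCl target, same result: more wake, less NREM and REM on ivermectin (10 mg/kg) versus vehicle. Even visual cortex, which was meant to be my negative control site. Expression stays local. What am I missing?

I suspect ivermectin itself. At 10 mg/kg i.p. it can increase wake and reduce NREM and REM without GluCl, possibly through native receptors, including GABA-A. That would explain why the site doesn't matter, so conclude nothing about these neurons yet.

1. Give mice without functional GluCl the same ivermectin and vehicle, recording for at least 48 hours. If sleep changes, try 5 mg/kg, confirming that it spares control sleep and still silences (electrophysiology or c-Fos). The window seems narrow and may vary between setups, and 2.5 mg/kg may be too little.
2. If sleep doesn't change, check whether the original comparisons matched solvent, volume, timing and order. Ivermectin lingers for days, so give vehicle first, or allow at least a week's washout and confirm recovery to baseline.
3. If those match, inspect raw EEG, EMG and video, since silencing can alter the EEG enough for sleep to be scored as wake.

Retest each target at the validated dose, comparing its change from vehicle with that in β-subunit-only or reporter-only controls. If no dose silences without disturbing their sleep, switch to hM4Di or PSAM4-GlyR, again with ligand-only controls.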